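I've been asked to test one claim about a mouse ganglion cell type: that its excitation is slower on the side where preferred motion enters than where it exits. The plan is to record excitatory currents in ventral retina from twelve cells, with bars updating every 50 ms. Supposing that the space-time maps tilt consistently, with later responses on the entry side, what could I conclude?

My hesitation is that one current stands for many synapses. Adding signals erases any difference that leaves no trace in their sum. In models of direction selectivity, that happens to input size, orientation and surround, which can do nearly as much as kinetics. To explain this cell's preference, I would have to map inputs individually in space and time.

But the claim concerns timing alone, and a timing gradient survives addition. Bars on the entry side recruit one group of inputs, and bars on the exit side another, so a lag between them appears as tilt.

Such maps would therefore support the claim. I'll go ahead with whole-cell recording, set the bars perpendicular to the preferred axis, continue until split-half maps agree, and regress peak time against bar position, grouping by cell and animal.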